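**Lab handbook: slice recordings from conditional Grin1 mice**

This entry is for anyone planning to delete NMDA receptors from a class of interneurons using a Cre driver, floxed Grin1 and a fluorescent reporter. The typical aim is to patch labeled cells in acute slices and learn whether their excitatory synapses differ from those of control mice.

Most people would first average all labeled mutant cells. That can dilute an effect: in young Htr3A-Cre mutants, about half of labeled CA1 neurogliaform cells keep NMDA/AMPA ratios above 1.

1. Calibrate on about 15 labeled cells from several mutants, plus age- and lineage-matched controls, whose lower limit sets your cutoff.
2. With inhibition blocked and the stimulus fixed, divide peak NMDA current (+50 mV, 5 μM DNQX) by peak AMPA current (−70 mV, recorded first). Check absolute NMDA currents, since larger AMPA currents also lower ratios.
3. If loss is mosaic, classify every cell and analyze escapers, those above the cutoff, separately, so that they cannot mask changes.
4. Include reporter-negative and wild-type cells, because escapers may have partial loss.

Why do cells escape? The cause is unsettled. Htr3A-Cre may recombine incompletely, but Nkx2.1-Cre, which removes nearly all the current by days 16–21, targets another lineage, and that could also explain the contrast.

Either way, pool only when nearly all labeled cells lack NMDA current. Otherwise, sort them.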